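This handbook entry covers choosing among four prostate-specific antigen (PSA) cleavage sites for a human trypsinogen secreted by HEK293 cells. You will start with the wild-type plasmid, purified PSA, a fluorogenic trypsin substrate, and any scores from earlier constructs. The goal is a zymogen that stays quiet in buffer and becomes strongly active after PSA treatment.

1. Retain the whole acidic propeptide, inserting each site between it and mature trypsin. Replacing it seems tidier, but expect poorer expression and the loss of around three quarters of the activated activity.

2. Align the cut with the first mature residue, and tag the C-terminus. Activation requires the correct N-terminus and discards everything before it.

3. Retest any low scorer that lacked the propeptide alongside a restored version. Its scaffold may have hidden a good site, and the benefit needs checking because the supporting evidence is narrow.

4. Log yield and activity per milligram separately. When both are poor, investigate the scaffold first.

5. Sample over time with and without PSA to find the plateau, allowing several hours. Report the ratio of activated to untreated Vmax, because background limits usefulness.

6. Immunoblot for propeptide removal and sequence the new N-terminus, since activity alone cannot identify the cut.

7. Challenge the winner with proteases expected in your samples. Enterokinase still activates this design and rules out its use, and serum inhibitors may prevent PSA from working.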